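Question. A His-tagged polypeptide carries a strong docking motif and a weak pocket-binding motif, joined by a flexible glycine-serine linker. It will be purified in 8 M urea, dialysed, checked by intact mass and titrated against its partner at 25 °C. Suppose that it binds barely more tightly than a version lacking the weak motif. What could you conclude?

Model answer. A binder is being judged after unfolding, which can understate binding that relies on a supporting structure. One nanobody, for instance, ignores separated histones yet recognises their pair, which probably reassembles on the blot. Likewise, a natural spacer that looks disordered may align two motifs, and fail to do so after urea.

That loss requires a spacer with some structure to lose. This one is a flexible artificial tether, and short motifs joined in that way should tolerate denaturation. The purification can stand, and the comparison can be read normally: in this construct, the weak motif adds little affinity. Report both dissociation constants with their uncertainties.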